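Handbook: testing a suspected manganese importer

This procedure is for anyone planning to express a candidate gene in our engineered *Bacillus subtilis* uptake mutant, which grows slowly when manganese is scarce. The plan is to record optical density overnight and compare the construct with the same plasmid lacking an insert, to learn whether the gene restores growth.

1. Include plasmid-free cells and an unrelated-insert construct. In one prophage-carrying *E. coli* mutant, empty vector promotes lysis that unrelated inserts can reduce, mimicking rescue. That is reason to check our pair.
2. Grow everything with low and ample manganese, without antibiotic, reading OD600 every six minutes to catch brief dips.
3. Inspect linear plots below about 0.25, where early lysis would show. Keep the empty vector if the control curves match.
4. Accept the gene only if it beats both added controls specifically in low manganese, because a general advantage does not establish complementation.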